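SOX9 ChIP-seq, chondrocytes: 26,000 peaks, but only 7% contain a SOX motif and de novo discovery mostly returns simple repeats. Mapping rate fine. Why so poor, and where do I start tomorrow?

Most likely many of the 26,000 peaks are background or repeat artifacts around a smaller set of real sites. A good mapping rate says nothing about enrichment.

Tomorrow, start by removing blacklisted regions, duplicates and reads below MAPQ 30, and call at q 0.01 with and without matched input, fixing fragment length to the measured insert size. In MACS2, a sparse or uneven input can underestimate background and add weak peaks. Take 100 bp either side of the top 1,000 summits, mask repeats, and run HOMER or MEME-ChIP with a GC-matched background. Look for the paired, inverted SOX sites that SOX9 binds in cartilage as well as the single motif, since a strict single-site scan misses degenerate pairs. Then plot motif frequency against peak rank and inspect Col2a1, Acan and Col11a2 beside the input.

If those enhancers are strong and a centered motif appears, the ChIP worked and the trouble was the threshold, control or motif search. If the input mainly adds flat, motif-poor peaks, use the no-control list minus sites with obvious input pileups. Otherwise keep the input. Keep the peaks that reproduce between replicates.

If the strong peaks lacking motifs are mostly at active promoters, they may reflect indirect binding or nonspecific recovery of open chromatin. Analyze distal peaks separately, where direct binding should be clearer.

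If the known enhancers are flat, repeat the ChIP. Confirm SOX9 protein first, because chondrocytes lose it with passage in monolayer. Use early-passage cells and a ChIP-validated antibody, consider DSG before formaldehyde, and require clear qPCR enrichment at the Col2a1 intron 1 enhancer before sequencing.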